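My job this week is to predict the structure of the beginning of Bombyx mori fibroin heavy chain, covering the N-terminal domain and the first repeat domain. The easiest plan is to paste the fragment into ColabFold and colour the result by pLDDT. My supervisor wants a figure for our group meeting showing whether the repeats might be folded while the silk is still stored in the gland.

What AlphaFold2 draws for these repeats depends on the alignment it receives. ColabFold's MMseqs2 search leaves them almost unaligned, and they come out as coil, which would tell my supervisor nothing about disorder. Jackhmmer finds hundreds of times more sequences, mostly over the repeats, and produces a consistent β-solenoid with pLDDT around 50. This is established for my very fragment, so I will start with Jackhmmer.

I will keep the fragment below 1,000 residues, with both domains whole and the repeats unmasked. I will search UniRef90, small BFD and MGnify, merge the hits, and filter at 50% minimum query coverage and 20% minimum identity. These settings are workable, though they have not been shown to be the best.

Next I need the number of non-gap sequences at every position, since a large total can hide an empty region. If the short N-terminal domain loses its homologues, I will first try lowering the coverage threshold. If the repeats are still nearly bare, their prediction is uninformative.

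I will then predict five models with eight ensemble passes and relax them with Amber. Ensemble passes resample the alignment, so I must not set recycles by mistake. After that I will compare topology across the models, independent runs and other repeat domains.

Agreement will show only reproducibility, and the extra hits may share nothing more than amino acid composition. The solenoid broadly fits diffraction and NMR data for silk before spinning, but claiming it as the structure would require testing against diffraction, chemical shifts, NOE contacts and electron microscopy dimensions in that state. I should not rely on atomic details.

My figure will give the search method, depth and pLDDT for each domain, and I will caption any recurring solenoid as a candidate fold that depends on the alignment.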